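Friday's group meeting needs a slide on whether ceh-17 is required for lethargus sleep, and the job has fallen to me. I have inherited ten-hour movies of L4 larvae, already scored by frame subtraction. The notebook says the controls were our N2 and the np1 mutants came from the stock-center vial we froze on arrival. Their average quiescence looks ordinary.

I should genotype and outcross before interpreting that average. This stock contains fln-2(ot611), and either it or another background variant covers up the sleep loss. I will check fln-2 in both strains and the crossing males, backcross to verified N2, select np1 without ot611, and record all three lines together. Before Friday, I can fit sleep bout length against preceding motion length, testing the genotype interaction with worm as a random effect. The normal lengthening is impaired in both backgrounds. My slide will claim similar totals for this stock only.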